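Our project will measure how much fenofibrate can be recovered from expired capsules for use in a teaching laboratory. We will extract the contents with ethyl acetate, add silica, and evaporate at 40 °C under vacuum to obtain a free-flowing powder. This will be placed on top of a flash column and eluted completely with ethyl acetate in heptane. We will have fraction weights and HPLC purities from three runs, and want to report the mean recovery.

Evaporation will proceed at 40 °C under vacuum as proposed. That setting slows release when fenofibrate held in mesoporous silica is itself the product and must dissolve in an aqueous medium. Here the silica only carries the sample onto a column, and organic eluent washes all of the drug off it.

For each run, we will pool the product fractions, dry them to constant weight and multiply that weight by the HPLC purity as a mass fraction. We will express this as a percentage of the capsules' labelled content, and report the mean and standard deviation.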